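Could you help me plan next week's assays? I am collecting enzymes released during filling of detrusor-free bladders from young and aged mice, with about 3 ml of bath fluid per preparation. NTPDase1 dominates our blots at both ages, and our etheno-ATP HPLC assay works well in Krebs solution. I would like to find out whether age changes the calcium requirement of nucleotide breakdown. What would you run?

Most people would add EGTA, supply ATP and expect modest slowing, since NTPDase1 can use magnesium instead. Yet this mixture can lose ATP faster under those conditions while ceasing to hydrolyze ADP. A larger ADP peak could then reflect increased production, reduced removal or both.

Your priority is therefore to give every preparation two separate substrates, etheno-ATP and etheno-ADP, each at 2 µM.

Harvest in normal Krebs and take out the tissue. Wash all samples identically into their test buffers on 10 kDa filters. Your key comparison is 1.8 mM calcium with 1.2 mM magnesium versus the same magnesium with 5 mM EGTA. Include calcium-only, EGTA-only and EGTA/EDTA conditions too.

Incubate at 37°C for an hour, sampling at two-minute intervals for the first ten minutes and quenching in cold pH 4 buffer. Express peaks as percentages of total etheno-purines, then compare ages for each substrate. Judge ADP removal from the ADP tubes, because ENPPs can make AMP straight from ATP.

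Published findings conflict, so confirm the pattern in your young mice first.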